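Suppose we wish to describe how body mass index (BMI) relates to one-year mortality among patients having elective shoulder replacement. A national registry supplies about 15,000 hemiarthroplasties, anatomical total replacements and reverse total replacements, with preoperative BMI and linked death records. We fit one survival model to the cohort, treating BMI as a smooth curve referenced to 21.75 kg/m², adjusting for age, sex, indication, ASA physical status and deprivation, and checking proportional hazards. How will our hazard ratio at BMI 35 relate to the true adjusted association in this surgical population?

If this hazard ratio turned out wrong despite satisfactory model checks, I would first look at the pooling of three operations, since a proportional hazards check cannot reveal an omitted variable. Procedure type would need both to vary substantially with BMI and to predict death after adjustment. Yet the main reasons that recipients of these operations differ in mortality are age, indication and general health, which the model already includes. Deaths in the year after elective surgery mostly reflect underlying illness, with little contribution from the implant chosen.

I can size this roughly. If one operation carried a 30% higher residual hazard and its share differed by ten percentage points between the two BMI values, the hazard ratio would shift by only about 3%. Assuming mortality of roughly 1 to 2%, there would be 150 to 300 deaths, so sampling uncertainty would be far larger. Moreover, if BMI influences the choice of operation, that is part of the overall association being described.

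I would next wonder whether the reference group includes people who are lean through illness or smoking, while only fitter obese patients are offered surgery. That could well make obesity look protective, and ASA grade would capture it only partly. It would undermine a claim about the effect of gaining or losing weight. But the target is an association among people who actually had surgery, adjusted for the named variables, and those patterns belong to that association.

I therefore expect the hazard ratio at BMI 35 versus 21.75 to be an approximately unbiased estimate of the true adjusted association in this population, with a fairly wide confidence interval. Adding procedure type should barely move it. A value below one would be credible, provided it is reported as an association.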